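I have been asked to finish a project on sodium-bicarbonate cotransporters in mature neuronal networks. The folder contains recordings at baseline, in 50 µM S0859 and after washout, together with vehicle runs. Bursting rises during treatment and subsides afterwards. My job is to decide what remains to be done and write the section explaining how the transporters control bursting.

More bursting is also what I would expect from removing inhibition. At this dose, S0859 can wipe out postsynaptic GABA-A responses in minutes while glutamatergic transmission carries on. Either action might reverse on washing, so these controls cannot choose between them. The block has only narrow support from culture work, and I should measure it under our conditions.

Spontaneous currents depend on network activity, so I will add tetrodotoxin and deliver 30 µM isoguvacine focally before, during and after the drug. I need whole-cell recordings at several potentials, with fixed chloride and heavy pH buffering. From I = g(V − E_GABA), I will extract g and compare 1 − g_drug/g_baseline with the loss in vehicle.

If conductance falls, I will find a gabazine dose that lowers it equally and see whether bursting rises similarly. I also need a knockdown, checked by pH recovery, that reproduces the bursting without lowering GABA-A conductance. Until then, I will write that S0859 increased bursting and that we have not separated receptor inhibition from transporter inhibition.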